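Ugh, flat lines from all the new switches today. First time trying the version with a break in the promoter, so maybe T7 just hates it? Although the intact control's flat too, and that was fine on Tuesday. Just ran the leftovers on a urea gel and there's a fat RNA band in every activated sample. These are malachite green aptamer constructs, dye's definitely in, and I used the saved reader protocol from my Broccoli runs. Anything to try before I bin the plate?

Keep the plate and reread it with malachite green settings, because the Broccoli protocol is almost certainly looking at the wrong wavelengths. Broccoli is read at roughly 470 nm excitation and 505 nm emission, whereas the malachite green aptamer needs about 630 and 655 nm. The strong RNA bands and the flat intact control both point to detection, and T7 seems happy enough with your broken promoter.

If your reader can't put the two wavelengths that close together, try 615 nm excitation and 660 nm emission, or use a Cy5 filter set. Reset the gain on the intact control and compare it with a well containing dye but no template. Tuesday's run file should have the exact settings that worked. You've lost today's kinetics, but the RNA should still be there for an endpoint reading.

If it's still flat, suspect the dye next, even though it went in. Malachite green loses its color in alkaline solution and can deteriorate in old working dilutions. Add freshly diluted dye to about 10 to 25 µM in an intact control well, wait ten minutes and reread. Any RNA left from Tuesday makes a handy check of the reader and dye together.

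If Tuesday's RNA lights up and today's control doesn't, compare the buffers, especially magnesium and pH, and check that today's band is the expected length. You can also refold a little of the RNA by heating it to 70 °C for three minutes, cooling it to room temperature in Tuesday's buffer, and adding fresh dye. Should the control recover while only the new switches stay dark, look at whether their extra transcribed sequence pairs with the aptamer.

While you're at the reader, measure the unactivated wells too, since they'll give you a first look at leak in the new design. Then save the settings under a separate malachite green name and rerun for rates, watching the first few reads to see the control climb before you walk away.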